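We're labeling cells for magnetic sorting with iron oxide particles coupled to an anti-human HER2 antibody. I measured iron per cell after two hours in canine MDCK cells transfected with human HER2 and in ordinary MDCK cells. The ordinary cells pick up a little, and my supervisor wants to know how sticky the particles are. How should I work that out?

Measure stickiness with the receptor blocked, because ordinary MDCK cells may carry canine HER2 that your antibody recognizes. Hamster cells raise the same concern with cetuximab, though the evidence is limited and every antibody and host pairing needs its own test.

Preincubate both lines for an hour with enough free targeting antibody to give maximal inhibition, then add particles without removing it. Run unblocked and vehicle wells alongside. After vehicle subtraction, the iron remaining under blockade estimates stickiness. Any reproducible decrease in ordinary cells suggests canine HER2 binding, which a knockdown could confirm.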